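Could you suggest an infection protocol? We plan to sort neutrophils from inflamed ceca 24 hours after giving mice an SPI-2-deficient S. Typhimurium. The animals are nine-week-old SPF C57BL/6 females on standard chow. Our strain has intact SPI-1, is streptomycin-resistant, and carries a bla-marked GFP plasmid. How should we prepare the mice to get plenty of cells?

Your harvest depends on a host response, whereas preparation is usually chosen just to get the bacteria established. Treatments that make equal room for a newcomer can leave different residents behind, and the host may then react quite differently to the same load.

Here the customary choice would be streptomycin, on the reasoning that SPI-1 drives early colitis. Yet with an SPI-2 mutant it can leave SPF mice densely colonized and barely inflamed at 24 hours. You could have excellent plate counts and few neutrophils to sort. Ampicillin gives roughly a hundredfold more fecal lipocalin-2 at that point. The difference depends on the microbiota, but its trigger is unknown and its size may vary between colonies.

Use ampicillin, after confirming that your strain grows on it, as the bla marker should allow. Gavage 20 mg of the sodium salt in 50 µL sterile water once, then infect orally 24 hours later with 5 × 10^7 CFU. Before booking the sorter, pilot the actual GFP strain. Look for low lipocalin-2 before infection and well over 200 ng/g at one day, and confirm the colitis by cecal histology.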